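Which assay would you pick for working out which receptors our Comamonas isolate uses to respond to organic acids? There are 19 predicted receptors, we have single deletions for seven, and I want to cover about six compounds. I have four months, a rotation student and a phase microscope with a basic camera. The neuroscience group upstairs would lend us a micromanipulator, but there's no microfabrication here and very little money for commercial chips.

I would screen on soft agar and confirm the hits with Adler capillary assays. Both are cheap and easy for a student to learn, and eight strains against six compounds is manageable on plates but laborious by capillary alone.

- In weeks 1 to 3, establish wild-type growth and responses. Use minimal medium with 0.25 to 0.3% agar and 1 to 2 mM of each acid as the carbon source, at about 30 °C. Neutralise the stocks to avoid measuring pH taxis.
- In weeks 4 to 7, screen the deletions in three independent experiments, with wild type on every plate. Measure ring diameters at around 16 to 24 hours, and check liquid growth, since poor growth also shrinks rings.
- In weeks 8 to 12, test hits using 1 µl capillaries containing 0.1, 1 and 10 mM compound. Use gently washed cells at an OD600 near 0.1, incubate for 30 minutes and plate the contents. Run triplicates, buffer blanks and a positive control such as Casamino Acids.
- Keep the last month for complementation and repeats.

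Grow cells with the test acid, since responses can be inducible, and check swimming after washing. For acids that don't support growth, go straight to capillaries.

The main risk is redundancy, along with the twelve receptors you haven't deleted, so a normal response won't exclude a receptor. Compare your ligand-binding domains now with the characterised organic acid receptors of Comamonas testosteroni CNB-1, and start two or three promising deletions or double mutants. Make a cheA deletion too as a negative control. A defect across all six compounds could mean an energy taxis receptor or a general motility problem.

I would borrow the micromanipulator only if you need response kinetics, since pipette assays run one at a time and are sensitive to flow. For a quick visual test, or if plates fail, photograph accumulation at the mouth of a capillary filled with attractant in 2% low-melting agarose.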